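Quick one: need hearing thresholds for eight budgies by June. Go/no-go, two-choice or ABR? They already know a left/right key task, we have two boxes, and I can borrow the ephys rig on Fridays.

I'd use go/no-go. It is the standard behavioral method for budgies, and your two keys can become the observation and report keys. Allow roughly three to six weeks for training and another four to six for testing.

1. Run four birds per box, for about 30 minutes each daily.
2. Have pecks on one key start a random wait of 2 to 7 seconds, then reward a report peck within 2 seconds of the tone. Make about 30% of trials silent, with a short timeout for false alarms.
3. Start testing at 90% hits on loud tones and under 20% false alarms.
4. Test 0.5, 1, 2, 2.86, 4 and 5.7 kHz, using seven levels in 5 dB steps. Take threshold as 50% detection corrected for false alarms, averaged over two or three stable sessions.

Calibrate at head position in both boxes and measure the background noise, since a fan can mask the quietest tones.

Choose ABR if you have under about ten weeks or only need group or before-and-after comparisons. At two birds per Friday it takes a month, but it needs anesthesia and reads roughly 30 dB above behavioral thresholds. It is also your fallback for slow learners, so reserve some May Fridays now. Two-choice is only likely to be quicker if their existing task already uses sounds.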